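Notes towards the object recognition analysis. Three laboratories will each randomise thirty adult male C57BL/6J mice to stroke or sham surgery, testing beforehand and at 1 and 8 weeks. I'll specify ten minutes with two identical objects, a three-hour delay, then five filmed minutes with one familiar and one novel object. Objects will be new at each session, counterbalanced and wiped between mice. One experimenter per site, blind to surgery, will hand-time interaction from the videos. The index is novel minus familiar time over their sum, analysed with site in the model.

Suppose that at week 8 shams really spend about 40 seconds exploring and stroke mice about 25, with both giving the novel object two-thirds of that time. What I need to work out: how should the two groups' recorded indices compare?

I'll start with the true times. Shams spend about 26.7 seconds on the novel object and 13.3 on the familiar one, while stroke mice spend 16.7 and 8.3. Both give an index of one-third, so lower exploration alone changes nothing.

Could hand timing separate them? Reaction time is roughly 0.2 seconds, against bouts lasting perhaps one or two seconds, but it delays both the start and the stop and largely cancels. Any proportional overcounting or undercounting also cancels in the index. What would survive is extra time added equally to both objects, which weighs more heavily on the smaller total. If I allow a net excess of 0.2 seconds on each of ten visits per object, shams score 13.3/44, or 0.30, and stroke mice score 8.3/29, or 0.29. That gap is under 0.02, and it shrinks further if stroke mice make fewer visits. Even five spurious seconds per object gives a gap of only about 0.03, against a likely spread between mice of roughly 0.2. A gap of 0.1 would need something like 15% of the stroke group's familiar time being added from its novel time, consistently and in that group alone. With blinded scorers and counterbalanced objects, I see no reason to expect that.

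I also wonder whether anything hits a floor or ceiling. The groups use only about 13% and 8% of the 300 seconds available, so neither runs out of time. Twenty-five seconds still represents perhaps 12 to 25 bouts, enough to express a preference. If bout lengths are similar, the sampling noise in the stroke indices would be roughly a quarter larger, without appreciably shifting their mean.

I therefore expect the recorded indices to be essentially equal, both near 0.33 or slightly below, with somewhat more scatter among stroke mice. I'd keep the planned analysis and report total exploration separately, since that is where these groups differ.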